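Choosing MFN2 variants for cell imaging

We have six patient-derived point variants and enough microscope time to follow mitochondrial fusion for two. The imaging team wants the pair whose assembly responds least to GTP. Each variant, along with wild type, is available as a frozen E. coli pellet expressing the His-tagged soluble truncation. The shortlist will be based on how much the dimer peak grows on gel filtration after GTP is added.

The ranking is meaningful only if every protein starts as an empty monomer. With standard 400 mM salt and 5 mM magnesium, MFN2 keeps bacterial nucleotide and arrives mostly dimerized, so a competent variant could look unresponsive.

1. Run lysis and Ni-NTA in 1 M NaCl without magnesium, at 4 °C and pH 7.5. Magnesium helps retain nucleotide, and salt probably weakens dimer contacts. Change both, since their effects have not been separated.
2. Dialyze overnight in magnesium-free 800 mM NaCl to allow further release. Keep any tag removal in high salt too.
3. Gel-filter into 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT, restoring magnesium for the assay.
4. Check every variant, since mutations may alter release. Require about 50 kDa by light scattering and no nucleotide by HPLC of a denatured aliquot, because monomers can still contain GDP.
5. Incubate 50 µM protein with 500 µM GTP for two hours at room temperature. Shortlist by dimer gain relative to wild type, now that the baselines are comparable.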